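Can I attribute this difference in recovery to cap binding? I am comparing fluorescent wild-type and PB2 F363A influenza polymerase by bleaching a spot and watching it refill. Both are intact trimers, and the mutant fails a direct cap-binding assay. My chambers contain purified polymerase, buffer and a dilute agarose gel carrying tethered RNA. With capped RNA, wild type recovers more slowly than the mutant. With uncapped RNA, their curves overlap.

Your chambers contain no host proteins, and that makes the straightforward reading sound.

F363A causes trouble inside nuclei, where it forms normal trimers but associates poorly with RNA polymerase II and travels around four times faster. There, losing the cap contact is confounded with losing a slow host partner. F404A retains that partner and ordinary mobility, although its disputed cap defect needs confirming in each lab. Your gel offers no such partner for either protein to hold. You have also measured the binding defect directly, and the overlap on uncapped RNA argues against different sticking to agarose or the RNA body.

Go ahead with F363A and the usual analysis. Compute (spot − background)/(reference − background), scale it to the prebleach mean, and read off the half-recovery time, t½. For a uniform circular spot of radius w, report 0.22w²/t½ as the apparent diffusion coefficient, with its spread across independent chambers. You can conclude that binding to tethered caps slows the polymerase in this gel.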